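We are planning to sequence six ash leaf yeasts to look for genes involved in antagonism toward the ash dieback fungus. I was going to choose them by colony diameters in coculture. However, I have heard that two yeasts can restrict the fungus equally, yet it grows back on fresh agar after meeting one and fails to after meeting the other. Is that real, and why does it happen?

Yes, it is real. Inhibition of around a third can go with either full recovery or none, so diameters alone could fill your sequencing run with just one kind of yeast.

The likeliest reason is timing, with some yeasts only braking growth and others lysing a colony that has already spread. It is also possible that yeast cells or inhibitors hitch a ride to the new plate and make live fungus look dead.

Sort your isolates before paying for genomes. Run triplicates against at least two pathogen strains, as a yeast that blocks recovery of one leaves another largely viable. Before fungus-only controls reach the edge, calculate the percentage reduction in diameter, and compare it with a non-antagonistic isolate's, usually some 15–30%. Then replate equal plugs from every colony, and score growth after two weeks relative to untreated fungus. Note any yeast that grows out, and verify blanks with washed, yeast-free mycelium.

Spend your six genomes on a mix of confirmed killers and reversible inhibitors, keeping both scores for each pathogen strain.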